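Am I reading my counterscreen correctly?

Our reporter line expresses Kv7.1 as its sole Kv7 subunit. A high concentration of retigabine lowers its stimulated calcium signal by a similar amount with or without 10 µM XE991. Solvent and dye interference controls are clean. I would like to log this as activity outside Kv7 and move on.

Best answer: Log it that way. Persistence in XE991 misleads when the expressed subunit is poorly blocked. At 10 µM, Kv7.5-containing channels retain enough current for retigabine to push it past baseline, whereas Kv7.4 hardly recovers. So subunit sensitivity normally needs checking before you blame another target. Your line, though, has only Kv7.1, which retigabine does not activate, so there is no current it could rescue. Labs disagree somewhat about the extent of rescue, so measure the block yourself if you later switch to a line carrying other subunits.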